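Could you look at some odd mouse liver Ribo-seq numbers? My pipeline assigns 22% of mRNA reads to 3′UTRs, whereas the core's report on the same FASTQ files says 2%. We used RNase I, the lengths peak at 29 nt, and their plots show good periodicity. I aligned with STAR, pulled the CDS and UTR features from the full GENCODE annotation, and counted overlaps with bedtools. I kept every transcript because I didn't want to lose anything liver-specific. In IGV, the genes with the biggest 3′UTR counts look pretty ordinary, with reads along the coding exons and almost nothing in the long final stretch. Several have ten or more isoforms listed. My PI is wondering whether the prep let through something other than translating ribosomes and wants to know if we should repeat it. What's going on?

This is almost certainly a counting artefact, so I wouldn't repeat the prep. With every transcript included, one isoform's coding exons can be another's 3′UTR, particularly in nonsense-mediated decay isoforms. Bedtools then counts ordinary coding footprints as UTR, sometimes repeatedly. Real contamination would also cover those long final stretches.

To confirm, subtract all CDS intervals from your 3′UTRs and recount each read once, by strand and P-site (about 12 nt from the 5′ end). You should land near 2%. If it stays high, check that you separated 5′ from 3′UTRs, since GENCODE's GTF labels both "UTR", then compare annotations with the core.

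For future counts, give CDS priority or use each gene's dominant coding transcript in liver. Either keeps your liver-specific genes.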